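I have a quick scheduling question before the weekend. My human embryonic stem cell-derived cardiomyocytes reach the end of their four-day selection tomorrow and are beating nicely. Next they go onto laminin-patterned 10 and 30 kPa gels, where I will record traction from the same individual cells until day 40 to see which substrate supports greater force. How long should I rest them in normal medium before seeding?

Skip the rest and keep them on lactate throughout. Normal glucose medium makes cells look better around day 20, but they are liable to lose strength and die sooner, particularly on your stiffer gels. Seed in glucose-free RPMI 1640 with insulin-supplemented B27, glutamine and 4 mM sodium DL-lactate. Add 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours, then feed without those additives every two days. Success varies among labs, so check force and survival against some glucose-fed gels of each stiffness right through day 40.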